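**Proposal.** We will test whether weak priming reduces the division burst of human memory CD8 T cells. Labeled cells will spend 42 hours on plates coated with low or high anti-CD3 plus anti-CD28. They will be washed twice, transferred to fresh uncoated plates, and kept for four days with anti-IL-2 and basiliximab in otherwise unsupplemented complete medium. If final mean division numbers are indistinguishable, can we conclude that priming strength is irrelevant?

**Review.** Readers may ask about continued stimulation, but washing and changing plates leaves the coated surface behind. My concern is that both arms must pass through the same deprivation before being compared. When only the hardiest members of two populations remain, they may resemble each other, and their small numbers make real differences difficult to detect. Four days without IL-2 could act as such a filter, leading you to dismiss a true effect of priming.

For memory cells this is a suspicion, which daily absolute live counts would test. Bead-activated naïve cells do die under blockade alone. They are preserved, without extra division, by including 31.6 U/mL IL-2 with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab, despite the cytokine being in excess of neutralization.

Please pilot that combination against antibodies alone at both priming strengths, since memory status and weaker stimulation could each change the response. Late survival should improve while mean division number agrees wherever both conditions retain enough cells. Cut the dose if division increases, and compare the two plateaus under the validated condition.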